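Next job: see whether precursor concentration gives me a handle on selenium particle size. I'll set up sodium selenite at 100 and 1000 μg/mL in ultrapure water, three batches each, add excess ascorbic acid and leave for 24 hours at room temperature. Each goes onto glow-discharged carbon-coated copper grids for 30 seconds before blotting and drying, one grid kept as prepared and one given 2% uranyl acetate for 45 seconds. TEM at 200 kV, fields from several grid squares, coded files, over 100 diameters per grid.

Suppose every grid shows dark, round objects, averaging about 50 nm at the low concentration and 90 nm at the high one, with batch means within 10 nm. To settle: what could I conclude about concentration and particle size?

What makes something dark in my micrographs is electron scattering, which depends on thickness, density and atomic number. It doesn't identify selenium, so I should ask what I would see if no particles had formed.

Uranyl acetate can leave dense deposits, and if the objects appeared only after staining I would be worried. But they are also on the grids that never met uranium, so stain cannot explain them. It could shift apparent edges slightly, which is a reason to take my diameters from the unstained grids.

Dried reagent is the other candidate, and a stronger solution could leave larger spots. However, blotting removes most of the liquid, and ascorbic acid and its products contain light elements that tend to leave faint films, irregular patches or crystals. Little selenite should survive 24 hours with excess reductant. To mislead me, residue would have to outnumber the real product and form dense, round objects of reproducible size across grid squares and batches. That is unlikely when this reaction readily gives amorphous selenium spheres of about these sizes, normally with a visible orange-red colour.

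I could therefore conclude that precursor concentration does control particle size under these conditions. Raising selenite from 100 to 1000 μg/mL increases the mean dry diameter from about 50 to 90 nm, a difference well beyond the batch variation. Two concentrations won't tell me the shape of the relationship or whether nucleation, growth or coalescence is responsible, but I have a usable handle on size.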